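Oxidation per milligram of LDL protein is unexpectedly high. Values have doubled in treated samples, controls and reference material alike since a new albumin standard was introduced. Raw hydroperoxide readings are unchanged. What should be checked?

Check the new albumin standard first, because LDL protein is almost certainly being underestimated by half. Unchanged hydroperoxide readings and an equal shift in the reference material point to the denominator. A standard containing twice its assumed concentration would do exactly this.

The likeliest cause is a 2 mg/mL stock being diluted with a scheme written for 1 mg/mL, or a missed twofold dilution. Compare the label, certificate and preparation record, and remake the series if needed. Next, check the concentrations and dilution factors in the reader template and spreadsheet, which may have been edited at the changeover. Less likely is a different albumin type or diluent altering the color response. That rarely gives a clean doubling, and matching the previous material and buffer should resolve it.

The quickest check is to compare raw protein assay absorbances from before and after the change. If the LDL wells are similar but the standard curve is twice as steep, the standard or its assigned values are responsible. If both are unchanged, look at the calculation. Confirm on one plate with the new standard, the old one or an independent certified ampoule, and your reference LDL. You can also read the stock at 280 nm against its diluent, where 1 mg/mL bovine albumin gives about 0.67 in a 1 cm path.

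If the standards agree and the calculations hold, repeat with fresh reagents and LDL dilutions. A Lowry assay modified with SDS is a good independent check because it limits lipid interference.

Once the factor is confirmed, recalculate affected results and document the correction. The hydroperoxide assays shouldn't need repeating, and treated-to-control ratios within a run still stand. However, any experiments dosed using those protein values received about twice the intended LDL and may need repeating. In future, overlap each new standard lot with the old one.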